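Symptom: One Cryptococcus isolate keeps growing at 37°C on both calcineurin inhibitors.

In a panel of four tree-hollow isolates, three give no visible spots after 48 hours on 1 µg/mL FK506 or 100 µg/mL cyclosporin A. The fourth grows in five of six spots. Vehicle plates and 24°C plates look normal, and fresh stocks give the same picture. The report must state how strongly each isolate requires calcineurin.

Likely cause: Both drugs may inhibit incompletely in this isolate, despite using separate partner proteins and stopping its relatives. Expect a stronger defect from deletion, unless off-target toxicity dominates. Evidence is sparse, and uptake, efflux and partner abundance are unproven explanations.

Remedy: Obtain two independent catalytic subunit knockouts per isolate, ideally with native-locus complemented controls. Repeat the assay with parents and knockouts in fivefold dilutions. On vehicle, n spots lost relative to the parent indicate about a 5^n-fold reduction, after allowing for defects at 24°C.

An untreated knockout growing worse than its treated parent points to partial inhibition. A knockout harmed by drug points to additional targets. Compare knockouts across isolates for real differences, then return the warm plates to 24°C for 48 hours to see whether cells were arrested or dead.

Before reporting: Run shaken liquid curves in triplicate at both temperatures for up to 96 hours. Agar can flatter even a knockout, and one that outgrows the others on plates may be just as impaired in liquid.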